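When does disabling something fail to reveal its contribution?

Some drugs destroy a protein by recruiting two cellular enzymes. A variant unable to recruit one can work just as well, probably because more accumulates inside cells and uses the other.

Likewise, 30 mM lidocaine releases a peptide from mouse nerves lacking two ion channels that are essential at 10 mM, because the higher dose recruits another mechanism. In both cases, a surviving route conceals the lost one.

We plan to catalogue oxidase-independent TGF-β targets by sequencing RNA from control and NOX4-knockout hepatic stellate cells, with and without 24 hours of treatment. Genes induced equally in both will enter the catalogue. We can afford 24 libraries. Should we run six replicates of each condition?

| Case | Disabled | Remaining |
|---|---|---|
| Drug | One enzyme's recruitment | The other enzyme |
| Nerve | Both channels | High-dose mechanism |
| Stellate cell | NOX4 | Possibly NOX1 |

Oxidase-dependent genes could therefore enter your catalogue, however many replicates you run. Unlike the nerve problem, this has no known fix by lowering the dose.

NOX4 knockouts can lose TGF-β's peroxide increment while NOX1 sustains a higher baseline. NOX1 expression stays level, although the shared subunit p22phox rises. Findings vary between laboratories, so run a pilot before allocating libraries.

Measure absolute H₂O₂ rates in all four conditions, immunoblot the partner subunits, and test whether NOX1 siRNA lowers the knockout's output. If it does, add silenced knockouts with and without TGF-β, giving six conditions with four replicates each. Catalogue only genes whose induction survives demonstrably suppressed output.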